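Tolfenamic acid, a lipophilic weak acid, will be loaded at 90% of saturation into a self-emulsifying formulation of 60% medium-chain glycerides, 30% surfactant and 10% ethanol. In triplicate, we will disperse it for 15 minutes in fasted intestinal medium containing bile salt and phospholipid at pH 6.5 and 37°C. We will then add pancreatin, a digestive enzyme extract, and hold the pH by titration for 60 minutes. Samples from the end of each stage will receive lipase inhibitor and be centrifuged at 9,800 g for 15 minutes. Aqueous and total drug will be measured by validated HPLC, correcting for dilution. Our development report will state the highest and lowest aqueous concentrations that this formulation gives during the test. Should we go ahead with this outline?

At 90% of saturation, the drug starts with little spare solvent capacity. On dispersion, ethanol moves into the water and some surfactant follows, leaving tolfenamic acid divided among droplets, micelles and free solution. Ionisation at pH 6.5 helps it dissolve, but the mixture may still become supersaturated and begin to precipitate.

Pancreatin then changes that distribution quickly. Medium-chain glycerides are largely digested within minutes, releasing drug from the oil while their products join the bile salt micelles. Those products are fairly water-soluble and often carry drug less well than the original lipid. Since crystals take time to form, the aqueous concentration could climb early in digestion and fall well before 60 minutes. Alternatively, drug precipitated during dispersion could redissolve as mixed micelles form. We would have samples only at 15 and 75 minutes overall, and the same two values could come from a flat curve, a tall peak or a dip. Triplicates would not distinguish these.

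Sample handling is less worrying. The inhibitor stops digestion from continuing in the tube, the dilution correction covers added enzyme and titrant, and total drug will reveal losses to the vessel. Centrifugation should pellet crystals while leaving micelles and perhaps fine droplets, which is reasonable for a measure of solubilised drug. Some precipitation may continue during the spin, so our values will be those after separation, as is usual for this test. None of this, however, recovers what happened between samples.

The outline needs one change before we run it, because there is a substantial risk that the two endpoints miss at least one extreme. We should sample at about 1, 5, 10 and 15 minutes of dispersion and at 2, 5, 10, 15, 30, 45 and 60 minutes of digestion, separating each sample immediately. The report can then give the highest and lowest concentrations observed, with their times, and we can be reasonably confident that they represent the formulation's range.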